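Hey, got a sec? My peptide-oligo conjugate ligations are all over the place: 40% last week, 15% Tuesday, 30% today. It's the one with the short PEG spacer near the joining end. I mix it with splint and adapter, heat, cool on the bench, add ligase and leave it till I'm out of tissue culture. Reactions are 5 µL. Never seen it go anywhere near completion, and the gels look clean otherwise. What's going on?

My bet is that the spacer makes this a slow ligation, so you're stopping it partway, at a different point each time. Ligase grips duplex on both sides of the nick, and nearby PEG interferes. In order, I'd address:

1. Time and temperature. Use a timer and a thermocycler at 25 °C, because tissue culture sessions and bench temperatures both vary.
2. Volume. At 5 µL, evaporation and small pipetting errors matter. Use 20 µL from a master mix.
3. Buffer. ATP and DTT deteriorate with repeated thawing, so use fresh aliquots, fully dissolved and added after annealing.
4. Annealing. Try conjugate, splint and adapter at 1:1.2:1.5, since too much splint puts the partners on separate molecules. Cool from 80 °C over 30 minutes in 50 mM NaCl.

Then run duplicates, stopping samples in formamide and EDTA at 1, 3 and 6 hours and overnight. If the duplicates agree and keep climbing, just go longer or use fivefold more ligase. If they plateau, add fresh ligase and ATP. A further rise means the reaction had run down, while no change suggests incomplete 5′ phosphorylation or stalled adenylated intermediate. Kinase treatment fixes the former, and dropping ATP to about 30 µM from the start can reduce the latter.

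If it stays poor and your splint bridges the PEG, check the unpaired bases opposite it. A long run, especially of stiffly stacked adenines, can hold the ends apart, whereas thymidines can loop out. Try two Ts for hexaethylene glycol, and test neighbouring lengths since your spacer may differ. Otherwise, move the junction eight to ten paired bases from the spacer.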